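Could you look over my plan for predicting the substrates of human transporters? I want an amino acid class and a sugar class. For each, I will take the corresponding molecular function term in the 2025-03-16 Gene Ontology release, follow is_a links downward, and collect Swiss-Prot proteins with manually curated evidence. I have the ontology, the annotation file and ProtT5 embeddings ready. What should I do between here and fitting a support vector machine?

Read the descendant terms before accepting their proteins. In your release, glutamate-gated ion channels (GO:0004970) descend from amino acid transmembrane transporter activity (GO:0015171). Glutamate opens these channels, but the cargo is inorganic ions. Your evidence filter will admit them because they are correctly annotated as channels. Evidence codes say nothing about links between terms.

Humans have 18 ionotropic glutamate receptor genes, so they might make up a tenth to a fifth of your amino acid class. That is only an estimate, and you should count them in your own list.

1. For each root, make a table of the root and all its is_a descendants, showing definitions and directly annotated proteins.
2. Read every term that supplies a protein. Ask whether its definition means that the substrate crosses the membrane, since binding and gating do not qualify. Trace any misfit back to the root to find the bad link. This step deserves most of your time.
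3. Define the allowed terms as the root and its descendants, minus each misplaced term and its descendants. Here, subtract the whole GO:0004970 branch.
4. Collect proteins by matching direct annotations to the allowed terms. An already propagated export may have the mistake built in. Keep any protein that also has separate, valid support for transport.
5. Tabulate the classes by family, domain and other functions. Confirm that the AMPA, kainate and NMDA receptor subunits have gone and that true carriers, such as the SLC1 glutamate transporters, remain. Investigate any unexpected group.

Then fit your model. A good score cannot replace this review, because a classifier can readily learn a wrongly labelled family. An outlier search may also miss the receptors, since they can form their own cluster.

This one known error does not tell us how common such links are. If every contributing sugar term fits, leave that class intact.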